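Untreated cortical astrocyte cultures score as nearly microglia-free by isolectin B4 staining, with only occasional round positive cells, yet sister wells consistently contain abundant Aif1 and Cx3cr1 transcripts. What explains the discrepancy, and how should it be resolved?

The cultures most likely contain microglia that the lectin is missing. Isolectin B4 favors round, activated cells and can stain ramified ones weakly, especially beneath astrocytes.

Stain sister wells for Iba1, GFAP and DAPI, take z-stacks, and count nuclei within Iba1-positive cells.

- Many branched, lectin-dim cells would confirm undercounting, so use Iba1 for purity checks.
- If Iba1-positive cells are rare, check whether washing dislodges them, and compare transcript levels with purified microglia, since a few cells can give substantial signal.
- If the mismatch remains, check no-RT controls and use CD11b flow cytometry as an independent count.

To remove microglia, treat confluent cultures with 8 µM Ara-C for about five days, then 50 mM leucine methyl ester for an hour, as shaking leaves embedded cells behind. Both transcripts should fall sharply.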